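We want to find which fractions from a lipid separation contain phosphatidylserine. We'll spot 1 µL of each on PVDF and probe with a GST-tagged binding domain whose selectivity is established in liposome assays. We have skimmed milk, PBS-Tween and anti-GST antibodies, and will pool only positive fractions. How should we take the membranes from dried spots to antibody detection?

The obvious worry is a probe that recognises the wrong lipids, but its established selectivity largely settles that.

Look instead at the need to coat the surface that carries your target. Wherever something else occupies the space around a site, a probe can miss it. Some antibody fragments, for instance, bind lone HIV envelope subunits but not the closed three-part assembly, probably because adjacent subunits are in the way.

Here the intruders would be milk proteins, which probably cover head groups if they arrive first. Fractions containing phosphatidylserine could look empty and be thrown out.

A separate blocking step can weaken or erase the signal, so combine it with binding. Prepare fresh 5% milk in PBS with 0.1% Tween 20 and add the domain at 1–5 µg/mL. After drying the spots for 30–60 minutes, including a phosphatidylserine standard, put the membrane straight into that mixture. Rock for 1.5 hours at room temperature, and give four 10-minute washes before the antibodies.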